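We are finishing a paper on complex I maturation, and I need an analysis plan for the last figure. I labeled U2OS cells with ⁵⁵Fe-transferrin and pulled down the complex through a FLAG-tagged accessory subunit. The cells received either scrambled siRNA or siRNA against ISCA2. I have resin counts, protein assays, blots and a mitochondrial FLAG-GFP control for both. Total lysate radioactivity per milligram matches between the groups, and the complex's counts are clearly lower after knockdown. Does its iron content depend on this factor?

Divide each resin count by its input protein, subtract the corresponding FLAG-GFP value, and compare knockdown with scrambled siRNA as you normally would. Express the result as specific counts after knockdown divided by specific counts in the control, separately for each independent transfection. A ratio consistently below one shows dependence on ISCA2.

This kind of comparison can fail when the target is a core assembly factor such as ISCU2. Those cells import excess iron into mitochondria, where it probably aggregates and inflates resin counts, making depletion of the ligating subunits the better test. You depleted a late factor, which avoids that overload, and your matching lysate counts confirm it. There is no reason to redesign the experiment. Findings on background do vary among labs, so check that your GFP values also agree and include them in the figure.

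Show the bait and partner blots next to the counts, because less iron may reflect less assembled complex. State that iron incorporation requires ISCA2, directly or indirectly. The decrease alone does not identify cluster type, since even a complex with only [2Fe-2S] clusters can need late factors for its assembly.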